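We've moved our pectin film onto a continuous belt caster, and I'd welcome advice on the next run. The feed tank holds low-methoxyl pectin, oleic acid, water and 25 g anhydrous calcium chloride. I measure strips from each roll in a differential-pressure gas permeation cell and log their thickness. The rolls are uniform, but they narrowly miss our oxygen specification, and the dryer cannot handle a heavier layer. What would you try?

Charge the next tank with 42 g anhydrous calcium propionate instead, keeping the calcium molarity unchanged. Chloride takes the feed to around pH 3.5, where half of pectin's acid groups remain protonated. Propionate gives roughly 4.8 and tends to reduce oxygen passage, most likely through additional calcium bridges. Verify the tank pH and make sure the more viscous feed still spreads.

The effect has not held everywhere, so alternate the salts over several runs. Judge them by permeance times thickness, and confirm the outcome at the humidity in your specification.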